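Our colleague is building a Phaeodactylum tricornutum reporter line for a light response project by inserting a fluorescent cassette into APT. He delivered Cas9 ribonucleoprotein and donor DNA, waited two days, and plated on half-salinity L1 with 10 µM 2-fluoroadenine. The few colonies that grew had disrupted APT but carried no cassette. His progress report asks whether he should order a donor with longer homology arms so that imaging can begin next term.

Before redesigning the donor, he should repeat the selection with 5 µg/ml adenine alongside the 10 µM drug. A few colonies say little about insertion frequency, and his plates probably lost many knockouts, possibly including the desired ones. Although adenine injures wild-type cells and the mutants lack its salvage enzyme, it markedly improves their recovery while preserving selection. The gain is only thinly documented, so he should divide one transformation between both recipes, with guide-free controls on each. He must still test for the cassette separately, because resistance shows only loss of APT function.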